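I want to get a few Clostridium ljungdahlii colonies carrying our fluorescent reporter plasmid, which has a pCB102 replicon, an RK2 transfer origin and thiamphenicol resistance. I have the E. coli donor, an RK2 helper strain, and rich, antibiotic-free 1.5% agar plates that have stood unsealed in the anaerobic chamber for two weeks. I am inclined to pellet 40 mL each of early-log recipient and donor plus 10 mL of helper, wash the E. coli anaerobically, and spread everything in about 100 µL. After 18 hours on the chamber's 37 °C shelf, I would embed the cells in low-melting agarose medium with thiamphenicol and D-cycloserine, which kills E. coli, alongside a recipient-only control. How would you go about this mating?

Two weeks unsealed in the chamber will have removed oxygen from the plates, along with some water, so we should consider whether they are too dry for mating. Even if they had lost a third of their water, the agar would rise only to about 2.3% and the solutes by half. For an ordinary rich medium, that leaves water activity around 0.99, so cells resting on the gel should stay hydrated overnight. RK2 transfers best between cells held together on a solid surface, and a plate that absorbs our 100 µL promptly helps keep motile partners in contact.

Oxygen carried in with the E. coli could harm the recipient, but the anaerobic wash removes most of it, along with residual antibiotics, and the E. coli should consume remaining traces. Crowding also seems acceptable. Ninety millilitres of young culture gives us something like ten billion cells in a thick paste, which favours the successive contacts needed for the helper to enter the donor and mobilise the reporter. Restriction in the recipient may make successful transfer rare, but with billions of recipients, even one event per hundred million would give tens of colonies. The pCB102 replicon functions in C. ljungdahlii, and we need only a few.

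Could colonies appear without transfer? The donor carries the resistance gene, but D-cycloserine attacks its cell wall synthesis regardless, and dispersing the paste in agarose exposes the cells to the drug. Spontaneously resistant recipients, or inadequate thiamphenicol selection, would show up in the recipient-only control. Low-melting agarose stays liquid near growth temperature, so embedding need not cost us the rare transconjugants through heat.

We can reasonably expect this to yield a few colonies, although the exact number is hard to predict. Let us do the mating as you describe, spreading the concentrated mixture on the plates already in the chamber, leaving it for 18 hours at 37 °C, and embedding it under selection alongside the control.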